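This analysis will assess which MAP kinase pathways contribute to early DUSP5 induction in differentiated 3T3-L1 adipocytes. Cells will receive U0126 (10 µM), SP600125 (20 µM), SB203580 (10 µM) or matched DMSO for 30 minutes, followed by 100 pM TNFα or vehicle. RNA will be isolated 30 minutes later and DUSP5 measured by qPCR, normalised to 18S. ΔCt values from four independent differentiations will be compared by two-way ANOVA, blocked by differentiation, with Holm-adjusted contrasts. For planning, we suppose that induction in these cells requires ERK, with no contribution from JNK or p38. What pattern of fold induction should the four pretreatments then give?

During the first 30 minutes, the inhibitors enter the adipocyte and engage their targets. With U0126, MEK is inhibited and existing ERK phosphorylation decays within minutes. TNFα then arrives at about 2 ng/mL, calculated as monomer, which is enough to activate MAP kinases within roughly 5–15 minutes. DUSP5 is a rapidly induced ERK target, so its transcript should be rising at harvest. Little new DUSP5 protein will have accumulated, leaving scant time for feedback to obscure the response.

One concern is that inhibitor crossover could make JNK appear necessary. SP600125 is not very selective at 20 µM, but to mimic U0126 it would have to remove much of the cell's ERK output. It generally leaves ERK activation largely intact at this dose, so a small change is more plausible than a block. Any action of U0126 on JNK would be immaterial under the stated assumption. Phospho-ERK and phospho-c-Jun in parallel wells would confirm the separation.

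The cell also spends a full hour with inhibitor, whether or not it receives TNFα. U0126 may therefore lower the short-lived basal DUSP5 transcript, while SB203580 may slightly raise ERK activity by relieving restraint from p38. Neither is likely to reverse the pattern, and the inhibitor-only groups allow baseline shifts to be separated from changes in induction.

The expected pattern is clear induction with DMSO, similar induction with SP600125 and SB203580, and induction reduced to near onefold with U0126, each expressed against its own pretreatment without TNFα. Both U0126 groups may lie below the unstimulated DMSO level. On the ΔCt scale, this should appear as a pretreatment-by-TNFα interaction driven by the U0126 versus DMSO contrast.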